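A control can mislead you, dear student, by lacking more than the one thing you meant to test.

Fly physiologists switch on genes in larval muscle with a driver called Gal4. The driver alone can shrink responses to single packets of transmitter, and nobody knows how. Compare with wild-type larvae, which lack the driver too, and the gene takes the blame.

Parasitologists test gene-activating domains by attaching them to the DNA-binding protein TetR. Yet TetR can raise expression unassisted, again inexplicably, so releasing the whole assembly from DNA exaggerates the domain's contribution. In each case, the vehicle must stay in the control.

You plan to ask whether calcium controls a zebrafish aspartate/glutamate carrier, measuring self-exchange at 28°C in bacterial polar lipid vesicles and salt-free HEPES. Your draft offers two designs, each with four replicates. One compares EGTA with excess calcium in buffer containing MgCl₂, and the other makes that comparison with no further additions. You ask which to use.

The second control loses the general along with the particular, which inflates the particular. Divalent charge is your Gal4 or TetR, and calcium's fit to its sensor is the passenger. Without that charge, anionic vesicles at low salt can stop showing transport, apparently because they become unstable. Adding calcium would then look like throwing a regulatory switch.

Choose the first. You cannot separate calcium from its charge as you would a domain from TetR, so let magnesium supply charge to both conditions. Keep it at about 1.5 mM free, and include it when forming the vesicles. With 5 mM EGTA, about 6 mM CaCl₂ gives 1 mM free calcium, but rematch the magnesium and pH afterwards. Finally, assay the transport domain alone. If it responds like the whole protein, the sensor is not responsible.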